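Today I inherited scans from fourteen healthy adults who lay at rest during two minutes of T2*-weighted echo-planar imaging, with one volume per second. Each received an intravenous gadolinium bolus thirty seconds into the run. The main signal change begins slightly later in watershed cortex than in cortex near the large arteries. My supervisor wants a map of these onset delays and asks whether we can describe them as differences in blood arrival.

My first thought is of the trouble with resting BOLD lag maps. There, the signal depends on local vessels responding to a trigger, and response timing varies enough to make a simultaneous event look like a traveling wave. The same delays turn up within networks and survive global signal removal. Labs disagree about how widely that holds, so with spontaneous fluctuations I would check against a synchronous stimulus.

But these people received gadolinium. The signal drop I am timing comes from a tracer physically carried into the tissue, and no vascular response has to unfold to produce it. The ordinary arrival interpretation applies, so I'll do a standard bolus analysis.

First I'll correct motion and account for slice acquisition times, since those offsets could be as large as the delays I want.

Next I'll discard the initial volumes before steady state and average the remaining pre-bolus images to get S0. I'll convert each voxel's signal using ΔR2*(t) = −ln[S(t)/S0]/TE, which is approximately proportional to tracer concentration.

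I'll then select a clean arterial curve near the middle cerebral artery, looking for an early, narrow peak without saturation. That gives each person a reference and removes differences in the trip from arm to head.

After that, I'll fit a gamma-variate curve with a free onset to each voxel's first pass, leaving out recirculation. My delay is the tissue onset minus the arterial onset. I'll use onset because time to peak also depends on dispersion and passage through the tissue.

I'll exclude poor fits and large veins, then inspect raw curves in early and late regions. With one-second sampling, small voxelwise differences will be noisy, so I'll summarize by region and calculate confidence intervals across participants.

Finally, I'll tell my supervisor that we can report these as relative bolus arrival times, with their uncertainty. They need no correction for hemodynamic response timing.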